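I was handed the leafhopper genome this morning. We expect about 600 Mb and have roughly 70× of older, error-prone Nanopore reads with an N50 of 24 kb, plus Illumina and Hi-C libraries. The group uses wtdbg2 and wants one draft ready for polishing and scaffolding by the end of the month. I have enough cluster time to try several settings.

Normally I would sweep the parameters and keep the winner, but that could throw away genes and joins found only in a losing run. Ordinary and homopolymer-compressed seeds can assemble different regions well, so their merge may beat either.

I'll run `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`, both with `-L 15000` unless that removes too much coverage. My key comparison is which BUSCO identifiers are complete in each under identical settings. Matching totals could hide different genes. I'll also align the drafts to see whether either crosses the other's breaks.

If the loser adds nothing, I'll drop it. Otherwise, I'll give quickmerge the more complete draft as query, with `-ml 10000` and `-l` around the other's N50. False joins raise N50 too, so I need gains in both completeness and contiguity at matched polishing, with sensible size and little added duplication.

Support for this is thin, so I'll run Flye alongside. Whichever holds up gets Racon, Pilon, haplotig purging and a Hi-C check for misjoins.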